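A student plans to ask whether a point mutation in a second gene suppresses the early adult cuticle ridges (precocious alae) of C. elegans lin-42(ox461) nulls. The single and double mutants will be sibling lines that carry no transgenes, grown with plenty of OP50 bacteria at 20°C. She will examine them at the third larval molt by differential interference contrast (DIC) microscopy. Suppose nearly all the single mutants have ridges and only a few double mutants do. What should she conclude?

**1. How does a larva come to be scored as positive?**

Seam cells, which lie along each side of the skin, normally make alae at the final molt. Without lin-42 they do so a stage early, and essentially every unmarked ox461 larva has ridges at the third (L3) molt. DIC shows the ridges directly, without fluorescence. The fraction of positive larvae therefore reflects the whole genotype of the strain, its growth conditions and the stage at which it is examined.

**2. When would a low fraction be wrongly credited to the second gene, and does that apply here?**

The mistake can arise when the animals also carry certain skin reporters. In ox461 nulls, the seam marker scm::gfp (wIs51) removes nearly all precocious alae, and mlt-10::gfp (mgIs49) leaves them in only about a quarter of animals. Apparent suppression in a marked strain consequently has to be confirmed without the reporter.

Her lines contain no transgenes. However those reporters exert their effect, they cannot exert it in worms that lack them. Starvation can also suppress early alae, but her cultures will be fed throughout. The ordinary comparison of single and double mutants is the right one.

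**3. How should she carry out and interpret the comparison?**

She should hatch both lines side by side at low density on OP50 at 20°C. She should then pick at least 20 larvae per line at the L3 molt, which is enough to reveal a large difference, judging stage by vulval invagination instead of hours since hatching.

Under DIC, she should class each animal's alae as absent, partial or complete. For each line, she should calculate the fraction with any alae, (partial + complete)/total, and the fraction with complete alae, complete/total.

If the double mutants fall as far below the single mutants as supposed, she should report that the second mutation suppresses precocious alae.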